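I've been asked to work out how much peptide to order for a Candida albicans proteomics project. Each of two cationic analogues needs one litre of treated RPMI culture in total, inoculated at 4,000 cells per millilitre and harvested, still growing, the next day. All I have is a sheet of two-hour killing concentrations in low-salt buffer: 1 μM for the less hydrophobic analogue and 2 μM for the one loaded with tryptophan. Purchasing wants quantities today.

Buffer killing concentrations do not convert to medium by a common factor, even between close relatives. If I budget tenfold for both, one treatment may yield no cells. My tryptophan analogue probably withstands salt, and long exposure of sparse cells can offset what it loses. I'll allow one quarter to one half of its buffer value, giving 0.5 to 1 μmol for the litre. The other probably needs 8 to 15 times its value, giving 8 to 15 μmol. These are weakly supported estimates, so I'll order extra and titrate both in RPMI first.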